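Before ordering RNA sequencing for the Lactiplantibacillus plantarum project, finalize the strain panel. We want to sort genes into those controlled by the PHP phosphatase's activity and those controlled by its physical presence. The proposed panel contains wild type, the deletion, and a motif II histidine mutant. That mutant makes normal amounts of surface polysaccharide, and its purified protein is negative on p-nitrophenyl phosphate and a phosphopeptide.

1. Hold the order until the mutant has been tested on its partner kinase. A metal-binding histidine mutant can be negative in both existing assays yet reach the wild-type endpoint on that protein. Genes controlled by catalysis could then be wrongly assigned to physical presence.
2. Build a motif III catalytic arginine-to-alanine allele. It is the preferred candidate, although support for that preference is limited and it needs the same check.
3. Mix phosphatase and autophosphorylated kinase, 5 µg apiece, in 50 µl at pH 8 with 1 mM manganese chloride. Allow two hours at 37°C so that slow activity shows. Run wild-type, EDTA, and buffer controls to confirm metal-dependent phosphate removal.
4. Measure phosphotyrosine relative to total kinase by immunoblot, then divide by the buffer value. Admit a mutant to the panel only if the result is close to one, because the gene sorting assumes no catalysis.
5. Confirm folding, normal abundance, and kinase hyperphosphorylation in cells, since an unstable protein mimics the deletion.
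6. Sequence the validated panel. Expression changes that this mutant reverses suggest noncatalytic control, while those it shares with the deletion probably reflect lost catalysis.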